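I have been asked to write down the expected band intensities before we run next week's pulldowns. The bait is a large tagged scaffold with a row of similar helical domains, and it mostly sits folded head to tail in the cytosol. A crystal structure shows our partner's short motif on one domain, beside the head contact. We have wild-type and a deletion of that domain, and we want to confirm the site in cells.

A pulldown band arises from all the sites a partner can reach. Below saturation, each contributes roughly its accessible fraction divided by its dissociation constant. Our closed wild-type may therefore give a low, masked baseline. Deleting a domain beside the closing contact could expose sister sites that outweigh the lost one, so I will predict more recovery from the deletion, though I cannot say how much. A gain would leave the structure standing. Since opening is only a hypothesis, I would check that separate fragments bind and test an independent activating mutation with and without the deletion.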